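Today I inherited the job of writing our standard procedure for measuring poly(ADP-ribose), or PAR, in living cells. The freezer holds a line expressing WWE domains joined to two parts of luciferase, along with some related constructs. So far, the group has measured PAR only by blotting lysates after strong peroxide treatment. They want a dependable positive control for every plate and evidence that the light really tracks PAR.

My biggest decision is the peroxide concentration. Borrowing hundreds of micromolar from the blot recipe would overshoot about tenfold. After 30 minutes, these sensors give increasing light from about 12.5 to 50 µM, but further peroxide suppresses it. I could end up rebuilding a construct that works. Nor could I assume that dim wells had lost their PAR, since it can persist at those doses. Oxidation may be disrupting the readout, though that remains unconfirmed.

I also need a way to see effects on luciferase itself. This will be my procedure.

1. I will pair the sensor with a control whose N-terminal fragment bears the nonbinding WWE substitution R163A. In each line, a single T2A-linked vector will keep the two fragments at similar levels.
2. A day ahead, I will seed 96-well plates at 5,000–20,000 cells per well, allowing about eight replicates per condition.
3. Both lines will get vehicle or about 3, 6, 12.5, 25, 50, 100 or 200 µM peroxide for 30 minutes.
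4. I will change to medium containing 150 µg/mL D-luciferin and read after four minutes. This needs no kinetic run or PARG inhibitor.
5. For each line and dose, I will calculate fold change = mean treated luminescence / mean vehicle luminescence.
6. I will adopt a dose on the sensor's upward slope where the mutant is unmoved, probably 25 or 50 µM. A loss in both lines means interference.
7. At that dose, I will verify that blocking PARP weakens the signal and blocking PARG, which degrades PAR, strengthens it.

If more peroxide gives less light, I will reduce the dose before touching the timing or construct. A blank blot at these low doses will not overrule the sensor, because blots are less sensitive.

The 50 µM limit rests on one cell line, and some lines may barely respond. My procedure will require a fresh titration whenever the cells, density, medium, exposure time or luciferase changes.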